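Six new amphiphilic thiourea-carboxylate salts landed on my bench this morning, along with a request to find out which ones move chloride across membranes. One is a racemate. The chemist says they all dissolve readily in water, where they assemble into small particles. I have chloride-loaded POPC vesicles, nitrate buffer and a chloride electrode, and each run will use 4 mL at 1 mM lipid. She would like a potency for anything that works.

Water is the tempting solvent, but dissolving well doesn't guarantee activity in this assay. A self-associating salt can give efflux from DMSO and nothing significant from plain water, so water stocks alone could make me discard a transporter.

I'll make every stock at 5 mM in neat DMSO and pipette it straight into the stirred vesicles, with no intermediate dilution in buffer. The aliquot is (mol%/100) × lipid concentration × suspension volume / stock concentration. My starting dose of 10 mol% therefore needs 0.10 × 1 mM × 4 mL / 5 mM = 80 µL, or about 2% DMSO.

For higher doses I'll add more of the same stock, since changing its concentration could change the aggregation. Each volume gets a matching DMSO blank, and I'll stop where the solvent itself causes leakage. Weak transporters may need upwards of 15 mol% to release half the chloride, so I won't reject anything at the first dose. Then I'll fit blank-corrected efflux at 270 seconds to the Hill equation and read off the dose giving 50% efflux.

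The racemate needs a separate look, because mixtures can aggregate even in DMSO and transport less well. I'll run quantitative proton NMR at 5 mM against an internal standard, watching for missing signal from large aggregates.

The case for DMSO rests on one compound family, and results vary between labs. Stocks in 95:5 water/ethanol can match DMSO in a pH-gradient assay, and nobody knows why the outcomes differ. I'll therefore repeat representative salts from both plain water and 95:5 water/ethanol, keeping the assay, dose and vesicle batch fixed. A gap after blank subtraction will tell me delivery matters.

Every potency goes back to her with its stock solvent and concentration, and no aqueous negative counts until I've tried it from DMSO. If she eventually needs aqueous delivery, I'll test that formulation too.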